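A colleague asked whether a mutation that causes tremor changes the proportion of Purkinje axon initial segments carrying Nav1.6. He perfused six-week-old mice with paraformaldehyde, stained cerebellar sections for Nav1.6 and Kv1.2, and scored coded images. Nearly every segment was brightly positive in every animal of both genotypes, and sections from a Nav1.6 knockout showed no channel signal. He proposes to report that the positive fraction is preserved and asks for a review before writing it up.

His reading is sound. Counts of this kind become doubtful when segments appear to lack the channel, because paraformaldehyde or a weak antibody can hide Nav1.6 and can do so unevenly between groups. A mutant shortfall, or controls well below complete labeling, would have called for restaining with glyoxal fixation and a better antibody.

Here, however, nearly all segments are positive in both genotypes. Masking produces false negatives, and he has almost no negatives to explain. The blank knockout tissue also supports the specificity of the signal. Perfusing another cohort with a different fixative would add nothing needed for this claim.

He should finish the analysis as planned. For each mouse, he divides the number of Nav1.6-positive segments by the number located through their Kv1.2-positive pinceaux and multiplies by 100. He then plots one point per animal and reports the genotype difference with its confidence interval.

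His proposed wording is suitably narrow. A preserved fraction leaves open how much channel each segment holds and how much sodium current it carries.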